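Preparing cells for an experiment can provoke them into performing badly. Human pancreatic slices tested on the day of cutting release less insulin in response to glucose than slices rested overnight, probably because cutting stresses them. Hours of washing don't cure it, and the donor looks less capable than they are. Any measurement that closely follows handling is open to this error. Now try a decision from another bench.

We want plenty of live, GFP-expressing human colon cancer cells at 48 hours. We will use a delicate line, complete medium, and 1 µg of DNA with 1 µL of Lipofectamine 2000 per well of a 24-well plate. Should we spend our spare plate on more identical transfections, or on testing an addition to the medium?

Again, an intervention comes just before we demand good performance, and the cells' reaction can depress the result. Lipofection is our knife, and the green cell count is our insulin. Extra wells would repeat the same proportional loss, which we would accept as this line's limit.

Test the addition. Slices recover with rest, but much of the loss from lipofection can be caspase-dependent apoptosis, and dead cells don't recover. Blocking caspases beforehand can raise survival and the proportion expressing together. Give the pan-caspase inhibitor Q-VD-OPh 20 minutes ahead of the complexes and leave it for all 48 hours. Try 10, 30 and 100 µM against matched DMSO, and keep the lowest dose that gives the full gain in live green cells.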